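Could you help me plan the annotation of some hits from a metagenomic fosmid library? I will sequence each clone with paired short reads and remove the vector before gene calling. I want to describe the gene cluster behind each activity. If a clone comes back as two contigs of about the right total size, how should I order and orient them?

First establish that they belong to one insert. Two unjoinable contigs can be separate inserts in a circle containing two complete backbones, even when they sum to a little over 30 kb. That is established for cow rumen DNA in pEPIFOS-5. How often it happens is unknown, and you cannot assume another library is exempt.

Put your effort into long-read sequencing of those clones. Leave the vector in, assemble each full circle, and look for reads that leave one insert, traverse a backbone and enter the other. Check the result with a digest that cuts inserts only, because cutting vector can hide the difference between one double circle and two fosmids.

Meanwhile, count vector-adjoining contig ends in untrimmed data from a restreaked colony. A single-insert control should give two. If you find four, handle the contigs as unlinked.

Where vector intervenes, annotate and classify each insert separately and subclone for the activity. Order and orient the contigs as one insert only when reads or a sequenced PCR product connect them without vector.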